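When an incidental property contributes to a measurement, the highest scorer may simply have the most of that property.

Microbiologists rank surfactant producers by the halos around their colonies on oil-sprayed plates. Width depends on mobility too, so the widest ring need not mark the most active colony extract, probably because soluble molecules travel farther.

Pharmacologists may read LysoTracker Deep Red as a stress signal in tumour spheroids. Its total actually follows the quantity of living tissue, so a big, healthy spheroid would be rated more stressed than a small, drug-arrested one.

**Exercise**

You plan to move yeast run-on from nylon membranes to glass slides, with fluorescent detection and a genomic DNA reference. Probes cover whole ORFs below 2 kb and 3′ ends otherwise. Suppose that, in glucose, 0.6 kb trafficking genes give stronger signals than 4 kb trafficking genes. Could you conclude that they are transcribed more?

**Solution**

Not yet, because the groups differ in a physical dimension that could raise one score by itself. Shortness may help a gene as mobility helps a surfactant or bulk helps a spheroid. On membranes, normalized run-on decreases with ORF length more steeply than Pol II ChIP. The slides retain the run-on step, so suspect an exaggerated lead.

Check with coding-region ChIP in glucose, ideally on identical slides. For each probe design, fit both assays' log2 z-scores against length. If the curves diverge, subtract the run-on-minus-ChIP gap from run-on scores at every length, not just at the 2 kb boundary. Claim only the lead that survives.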